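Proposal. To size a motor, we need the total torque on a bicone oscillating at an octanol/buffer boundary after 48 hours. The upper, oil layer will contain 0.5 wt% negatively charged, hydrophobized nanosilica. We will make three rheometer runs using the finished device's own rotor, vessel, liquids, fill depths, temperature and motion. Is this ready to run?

Review. Scaling from rheometer to device would ordinarily worry me, but your hardware and motion are identical.

I also notice that the reading combines material in a boundary with material merely against it, which inflates any estimate of incorporation. Bacterial viruses stuck outside cells get counted as internalized in just this way. Your silica may well settle, probably aggregated by water entering the octanol, and produce a rising signal even though the interface repels it.

That misleads only if the signal is attributed to adsorption. You want total torque, and the motor must overcome any sediment too, under the same conditions and at the same age. Its contribution belongs in your answer. Go ahead with the three runs, and size the motor from the 48-hour torque with your normal margin.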